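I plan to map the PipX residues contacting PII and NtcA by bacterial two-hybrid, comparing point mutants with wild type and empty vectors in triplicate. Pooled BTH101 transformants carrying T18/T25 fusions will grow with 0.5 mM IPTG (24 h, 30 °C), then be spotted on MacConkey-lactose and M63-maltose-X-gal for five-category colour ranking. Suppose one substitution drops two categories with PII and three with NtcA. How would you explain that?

Spot colour responds to cAMP made when T18 and T25 come together. It therefore depends on the amount of folded fusion as well as its affinity. Positive feedback and saturation make the response nonlinear, and the two pairs may start at different points on that curve, so drops of two and three categories could come from the same underlying defect.

If the residue contacted neither partner, but its substitution destabilised PipX or lowered its abundance, both signals would fall, probably unequally. That is exactly the proposed result. Such damage is common in a protein of only about 90 residues, and neither wild type nor empty vectors would reveal it. A shared contact is also credible, however, because PII and NtcA bind overlapping surfaces of PipX's Tudor-like domain.

Host GlnB and GlnK could additionally compete for PipX or mix with PII subunits. This might shift the rankings, but is not needed to explain a loss with both partners.

The substitution thus impairs both two-hybrid signals, but establishes neither a contact nor a greater role in NtcA binding. Less functional PipX fusion is the first explanation to exclude, and colour alone cannot do that. Soluble mutant and wild-type fusions should be compared by immunoblot, with added cAMP or in a cya-positive host, since fusion expression itself depends on cAMP. Reduced abundance would point to an expression or stability defect. Normal abundance, together with preserved folding and weaker binding of the purified mutant, would support a shared binding determinant.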